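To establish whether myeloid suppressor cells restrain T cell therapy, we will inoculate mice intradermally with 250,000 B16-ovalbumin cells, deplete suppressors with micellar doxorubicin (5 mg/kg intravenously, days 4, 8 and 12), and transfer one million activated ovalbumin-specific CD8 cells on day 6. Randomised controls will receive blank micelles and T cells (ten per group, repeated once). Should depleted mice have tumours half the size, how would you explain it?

Let's write down what differs between our groups. Both get micelles and T cells, but only one gets doxorubicin. We hope the drug removes suppressors, frees the T cells and thereby slows the tumour, so we need to ask what else it does.

Doxorubicin also kills dividing melanoma cells. Could that halve tumour size? We are giving 15 mg/kg in total, a real chemotherapy course in a mouse, starting when the tumour is only four days old. Micelles may favour uptake by myeloid cells, but they can also accumulate in tumours and release drug there. If the tumour doubles roughly every two to three days, we need only that much growth delay to halve its volume. Direct toxicity could plausibly supply the whole effect, and blank micelles do not control for it.

We also have other immune effects. Dying tumour cells can release antigen and activate dendritic cells, while the day 4 dose may make room for the transferred cells. Conversely, the doses on days 8 and 12 may kill some proliferating T cells. The net contribution is uncertain, but finding fewer suppressors would not resolve it, especially as smaller tumours themselves recruit fewer.

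We would therefore conclude that micellar doxorubicin plus T cells controls tumours better than T cells alone, with direct chemotherapy probably responsible for a substantial part. We could not conclude that suppressors restrain the therapy. We should add blank-micelle and doxorubicin groups without T cells, to see whether the drug's proportional benefit is greater with transfer. To attribute any extra benefit to suppressors, we should then add them back after drug clearance and look for loss of that benefit, or reproduce it with an independent method such as anti-Gr-1, verifying depletion and T cell function in the tumour.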